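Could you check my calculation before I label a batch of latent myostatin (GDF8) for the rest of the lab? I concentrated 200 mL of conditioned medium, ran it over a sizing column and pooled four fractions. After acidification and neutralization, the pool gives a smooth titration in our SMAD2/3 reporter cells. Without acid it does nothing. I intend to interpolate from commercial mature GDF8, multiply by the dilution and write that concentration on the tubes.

That number could be too high. Acid may also activate host material, possibly latent TGFβ, which would titrate just as smoothly. Label the tubes with only the activity that the GDF8/GDF11 antagonist GASP1 removes.

1. Process 200 mL of empty-vector medium identically, keeping the same four fractions and final volume.
2. Give your pool, this mock and buffer one hour at pH 2.5, then neutralize. Save untreated portions.
3. Test everything below saturation, with and without 100 nM GASP1. It must abolish a similar response from your commercial GDF8.
4. Interpolate both readings before subtracting, since the curve bends. Take the blocked concentration from the unblocked one and multiply by the dilution.
5. Trust the difference if dilutions agree, standard added to activated mock is recovered, and the signal surviving GASP1 resembles the mock's. Repurify if most survives.
6. Put untreated complex on reporter cells transfected the previous day with TLL2, a protease that activates it. Control with mock, GASP1 and cells lacking TLL2.

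Write "GASP1-sensitive GDF8 equivalents" on the label. Background may be modest, but it is poorly characterized, so check each batch.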